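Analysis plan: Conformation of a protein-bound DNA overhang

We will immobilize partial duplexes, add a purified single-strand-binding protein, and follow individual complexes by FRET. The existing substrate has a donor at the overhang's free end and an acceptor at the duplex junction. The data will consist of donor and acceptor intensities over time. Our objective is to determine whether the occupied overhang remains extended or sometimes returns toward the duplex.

The primary analysis will compare acceptor positions, because low FRET at the junction alone cannot exclude an approach elsewhere on the duplex.

Constructs. We will retain the tip donor and test acceptors at the junction and approximately four and eight base pairs inside, under identical conditions. Efficiency is E = 1/[1 + (r/R0)^6], where r is dye separation and R0 is the Förster radius. At an R0 of 5.4 nm, closing from about 5.8 to 3.7 nm raises E from 0.4 to 0.9. Moving a label a few base pairs along and around the helix can therefore greatly change how a loop appears.

Baselines. Bare DNA and the protein-bound resting level will be measured separately for every construct, and excursions will be judged against that construct's values.

Trace analysis. Frames will last 100 ms or less. We will examine hundreds of molecules per construct individually, since pooling conceals short, infrequent events.

Comparison. We will report each construct's dynamic fraction and then compare FRET distributions among dynamic traces. Dwell times will come from the placement with the widest reproducible range, regardless of depth. The placement reaching the highest efficiency will indicate the approximate region of closest approach.

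Controls. We will attribute excursions to the bound complex only if they persist after free protein is removed, are independent of protein concentration, and occur while binding withstands competitor DNA. Efficiencies exceeding those of folded bare DNA will count against simple refolding. Labeled protein will provide an additional check.

Interpretation. Quiet traces at all positions will support extension at our time resolution. If only one construct is usable, conclusions will be confined to its labeled sites. Distances will be treated as approximate because dye orientation and surroundings differ among positions. Since this strategy derives from a single system in vitro, we will not presume either looping or an optimal placement.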